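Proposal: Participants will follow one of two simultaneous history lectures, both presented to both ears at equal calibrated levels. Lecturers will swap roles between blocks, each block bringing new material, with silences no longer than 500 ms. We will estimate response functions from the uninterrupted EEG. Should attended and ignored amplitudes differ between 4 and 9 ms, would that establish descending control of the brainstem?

Review: A louder target would be the familiar objection, but the levels are matched.

The weak point is treating a time window as belonging to one generator when the stimulus also has gaps that drive another. Deconvolved estimates can carry a large, late response into that window, along with its dependence on the task.

Half-second silences evoke cortical offset and onset responses that change with attention. Their smeared contribution starts before zero lag and persists through 4–9 ms, so the proposed finding could arise with no descending control at all.

To make the result interpretable, detect silences beyond 490 ms in each lecturer's audio and zero the EEG during either set before deconvolving, even when the other lecturer is talking. Show that the two baselines then coincide. Swapping lecturers is also insufficient, because passages differ in the responses they evoke. Use the very same passages as attended and ignored speech, counterbalancing which comes first.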